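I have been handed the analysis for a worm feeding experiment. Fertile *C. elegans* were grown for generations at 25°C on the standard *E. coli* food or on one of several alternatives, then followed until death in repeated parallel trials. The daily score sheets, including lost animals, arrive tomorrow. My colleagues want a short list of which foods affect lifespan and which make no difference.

A rushed answer could put a food that adds about 15% to mean lifespan on the "no difference" list. Diet at this temperature mostly changes early deaths, and the curves later converge or cross. Logrank would let the late deaths wash that out.

So today I will specify the generalized Wilcoxon test as primary. For each food against the control, I will run `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)` in R, then correct for multiple comparisons. I will report logrank (`rho = 0`) too, without switching to whichever looks better.

I must not turn a large logrank p-value into "any effect is small." That claim needs the difference in Kaplan-Meier means and its confidence interval. I will tabulate those with the ages at 75% mortality.

The evidence for early timing is narrow, so I will plot daily mortality, −ln(1 − deaths/number at risk), on a log scale. If an early benefit recurs across trials, I will call it reduced early mortality and make no claim about slower aging.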